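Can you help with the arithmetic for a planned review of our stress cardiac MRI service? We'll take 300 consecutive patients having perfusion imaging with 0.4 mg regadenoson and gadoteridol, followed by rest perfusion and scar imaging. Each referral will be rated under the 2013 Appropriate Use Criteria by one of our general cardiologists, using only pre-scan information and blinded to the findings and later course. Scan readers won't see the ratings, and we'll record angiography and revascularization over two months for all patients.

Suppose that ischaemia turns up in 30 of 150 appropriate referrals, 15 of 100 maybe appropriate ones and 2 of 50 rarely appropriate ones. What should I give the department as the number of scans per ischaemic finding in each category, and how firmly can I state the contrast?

Let's divide scans by findings first. For appropriate referrals we have 150/30, or 5 scans per finding, a 20% yield. For maybe appropriate we have 100/15, or 6.7, a 15% yield. For rarely appropriate we have 50/2, or 25, a 4% yield.

Now we ask whether another cardiologist would have drawn different groups. Some borderline referrals would probably move, mostly between neighbouring categories. But our rater cannot see the results and our readers cannot see the ratings, so disagreement would tend to blur a real gradient, and is unlikely to invent one. To erase the contrast, we would need about eight positive patients to replace negative ones in the rarely appropriate group, which is far more than ordinary disagreement should produce.

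The tighter limit is that this group has only two findings. One more would turn 25 into about 17, and one fewer would turn it into 50. Approximate 95% intervals for the yields are 14–27%, 9–23% and 1–13%. Comparing appropriate with rarely appropriate, we get a fivefold yield ratio, with an interval of roughly 1.2 to 20 and a p-value of about 0.01. Comparing appropriate with maybe appropriate, the five-point gap is well within chance, with p about 0.3.

So we give the department about 5 scans per ischaemic finding for appropriate referrals (roughly 4–7), about 7 for maybe appropriate (4–11), and about 25 for rarely appropriate (7–90). We can say with reasonable confidence that rarely appropriate referrals yield less ischaemia than appropriate ones in our service. We should describe the fivefold size as imprecise, and we should not claim a difference between the top two categories.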